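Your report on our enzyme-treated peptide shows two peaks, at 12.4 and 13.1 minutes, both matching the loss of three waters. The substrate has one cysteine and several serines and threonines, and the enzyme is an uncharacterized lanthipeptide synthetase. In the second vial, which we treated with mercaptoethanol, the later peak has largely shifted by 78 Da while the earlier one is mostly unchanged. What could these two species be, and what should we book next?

My best bet is two differently cyclized isomers, with a labionin at 12.4 minutes and a simple lanthionine at 13.1. Mercaptoethanol adds 78 Da readily to dehydroalanine (Dha, from serine) but usually slowly to dehydrobutyrine (Dhb, from threonine). If two serines and one threonine were dehydrated, labionin would consume both Dha residues and leave only the Dhb, while lanthionine would leave one Dha to react.

These data don't establish either ring, though. The later peak could be uncyclized, with one Dha and two Dhb, and the earlier one its lanthionine form. The two could also differ in which residues were dehydrated. A labionin ring can also activate a Dhb next to its central residue, so the shift alone doesn't rule out labionin in the later peak. Labionin is most plausible if your enzyme's sequence places it in class III.

Book high-resolution LC-MS/MS on both peaks, with untreated, mercaptoethanol-treated and iodoacetamide-treated samples. For the last, reduce a fresh, desalted aliquot with 1 mM TCEP, then add 10 mM iodoacetamide at pH 8 for 30 minutes in the dark. Include unmodified substrate as a positive control. A gain of 57 Da means a free cysteine, while no shift supports a ring. Fragmentation should locate the dehydrations and the adduct, with gaps in coverage outlining the rings. If the leader is attached, digest it off first for better spectra.

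If both peaks are cyclized, collect them separately, aiming for a few hundred micrograms each, and book hydrolysis and GC-MS to distinguish labionin from lanthionine and methyllanthionine. Request labionin explicitly, because routine amino acid analysis can miss it.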